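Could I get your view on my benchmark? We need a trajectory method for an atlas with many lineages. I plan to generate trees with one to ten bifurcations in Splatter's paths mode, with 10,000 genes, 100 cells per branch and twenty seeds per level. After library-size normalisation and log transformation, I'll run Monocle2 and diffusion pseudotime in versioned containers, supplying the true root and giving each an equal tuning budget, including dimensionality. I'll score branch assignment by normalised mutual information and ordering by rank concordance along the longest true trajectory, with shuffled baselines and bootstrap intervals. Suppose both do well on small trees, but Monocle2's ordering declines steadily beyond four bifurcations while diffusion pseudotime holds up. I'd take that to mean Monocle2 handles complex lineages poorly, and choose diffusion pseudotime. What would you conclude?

Suppose we ride along with one simulated cell. It starts at the root, accumulates expression changes and takes a turn at each fork. For a method to recover that history, the cell must still resemble its immediate predecessors more than cells on other branches. Splatter generates paths through random expression changes, some nonlinear, and then adds count noise. Its labels therefore do not guarantee a recoverable tree. As we add branches, weak separation or accidental shortcuts could make a tree-fitting method attach a segment wrongly. With 10,000 genes, true crossings should be uncommon, but we have not checked what survives noise and dimension reduction.

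Next, consider what we ask about that cell. Our ordering score asks only whether it comes earlier or later along one route. Diffusion pseudotime measures a distance from the supplied root, so it can rank that cell well while confusing its lineage with a neighbouring one. Monocle2 measures distance along a fitted tree, where one wrong connection can displace a whole segment. The proposed result could thus appear even if both methods recover the branches badly. You collect branch scores, but your conclusion does not use them, although an atlas depends on them.

Some alternative explanations are weak. Keeping 100 cells per branch prevents sampling from thinning as trees grow. The true root removes arbitrary orientation, and tuning dimensionality protects Monocle2 from being confined to two dimensions. Shuffled baselines help with chance agreement, although neither they nor extra seeds reveal a systematic simulator artefact.

I would conclude only that Monocle2 orders the longest path less well in these simulations, and I am fairly confident that choosing on this alone risks misleading you. I would take two precautions. First, check that neighbouring cells in the processed data follow the true tree at each complexity, regenerating the simulations if they do not. Second, choose diffusion pseudotime only if its branch assignment also holds up on the large trees that pass.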